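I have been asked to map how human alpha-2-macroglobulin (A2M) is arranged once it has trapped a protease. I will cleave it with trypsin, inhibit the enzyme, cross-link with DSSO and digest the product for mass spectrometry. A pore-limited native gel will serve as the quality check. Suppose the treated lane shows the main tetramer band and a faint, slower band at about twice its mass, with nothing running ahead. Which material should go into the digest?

An extra band after DSSO makes me think of native A2M, which partly splits into dimers on these gels while still eluting as a tetramer in size-exclusion chromatography (SEC). In that case, taking the gel at face value would waste a usable batch.

My protein, though, will be trypsin-cleaved. That collapsed form cross-links more readily across the tetramer and is not known to split. The band in question is also larger than the tetramer. DSSO does join a small amount of trypsin-cleaved A2M into pairs of tetramers, so I should read the gel in the ordinary way and treat the band as real.

Removing those pairs matters most. After digestion, a link between two separate tetramers could pass for a contact within one, and I might build it into the model. My steps will be these:

1. I will treat 0.42 µM cleaved A2M with 420 µM DSSO in an amine-free buffer for one hour at room temperature, alongside a portion given solvent alone.
2. I will quench both with 50 mM Tris-HCl and run a little of each on the gel.
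3. I will separate the treated sample on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. The control will go through at the same concentration to mark where single tetramers elute.
4. I will collect narrow fractions, since the pairs elute earlier and may overlap the front of the main peak.
5. I will check those fractions on a native gel and leave out the leading shoulder, along with any fraction that carries the slow band.

Cutting the peak tightly will cost some protein, which I can accept for a cleaner set of contacts. I will remove the paired tetramers as usual and digest the single-tetramer pool.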